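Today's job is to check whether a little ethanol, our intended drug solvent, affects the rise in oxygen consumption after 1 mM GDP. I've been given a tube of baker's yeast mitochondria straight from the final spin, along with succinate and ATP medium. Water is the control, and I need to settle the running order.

My first trace should belong to neither group. Fresh mitochondria can roughly double their respiration with GDP once, then give only about a 25% rise for hours. Whichever liquid went first would look stimulatory, however carefully I alternated afterward. I'll record that trace untreated and report it separately, wait 15–30 minutes, and repeat water controls until two successive rises above baseline agree within my usual error. Only then will I compare ethanol and water in balanced order. Since the evidence for this plateau is narrow, I'll recheck it with water at the end.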